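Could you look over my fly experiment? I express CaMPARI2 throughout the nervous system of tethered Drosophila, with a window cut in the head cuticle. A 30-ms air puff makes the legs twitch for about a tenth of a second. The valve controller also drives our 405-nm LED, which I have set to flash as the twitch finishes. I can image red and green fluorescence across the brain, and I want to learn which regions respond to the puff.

Your flash is tied to the end of the twitch, which is probably too early. After a brief burst, CaMPARI2 tends to convert best when light starts 500-750 ms after the stimulus. Even 250 ms can give weaker, less consistent labeling, probably because calcium must build up and the indicator enters its convertible state slowly.

That range comes from zebrafish, and results differ among labs, so check it in flies. Choose your expected mechanosensory regions beforehand, then try onsets of 250, 500, 750 and 1,000 ms with about ten flies each.

Give roughly 100 puffs, 45 s apart, each with one 250-ms flash. Measure the irradiance, taking 1.1 W/cm² as a starting point. Controls get the same puffs and light, but each flash ends as the puff begins. Confirm that both groups twitch equally often.

Register the brains, calculate each region's red/green ratio R, and report log2(R / median control R) per fly. Keep the onset that gives strong, consistent enrichment in your chosen regions.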